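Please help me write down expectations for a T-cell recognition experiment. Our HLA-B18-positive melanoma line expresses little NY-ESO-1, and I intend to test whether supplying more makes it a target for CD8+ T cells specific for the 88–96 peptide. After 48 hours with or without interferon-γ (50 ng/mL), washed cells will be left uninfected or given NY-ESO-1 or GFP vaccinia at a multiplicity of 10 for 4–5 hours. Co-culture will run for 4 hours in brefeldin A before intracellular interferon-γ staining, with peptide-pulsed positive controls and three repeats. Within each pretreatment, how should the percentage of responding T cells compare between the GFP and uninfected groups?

The GFP virus brings a full vaccinia infection without any extra NY-ESO-1. Vaccinia shuts down host protein synthesis and floods the cell with viral peptides, so it is reasonable to ask whether infection alone could change presentation of 88–96.

To raise the GFP group above the uninfected one, it would have to make the small endogenous supply of NY-ESO-1 yield much more of this particular peptide within roughly eight or nine hours, including co-culture. That is unlikely. Host shutoff and competition for HLA-B18 would, if anything, reduce presentation, and there is little signal to lose. Any immunoproteasomes and extra HLA induced by interferon-γ will already be in place before infection, in both groups. Neither GFP nor vaccinia supplies the epitope that your T cells recognise.

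I would therefore expect the GFP and uninfected groups to give about the same low percentage of interferon-γ-positive T cells, at or near background, within each pretreatment. Interferon-γ might lift both slightly if it improves presentation of the endogenous antigen, but it should not open a gap between them. Washing removes the added cytokine, and you are measuring what accumulates inside the T cells. Peptide-pulsed targets should give a strong response.

With those baselines agreeing, a reproducible rise with NY-ESO-1 vaccinia over GFP vaccinia can be attributed to the added antigen, since both groups have undergone the same infection.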